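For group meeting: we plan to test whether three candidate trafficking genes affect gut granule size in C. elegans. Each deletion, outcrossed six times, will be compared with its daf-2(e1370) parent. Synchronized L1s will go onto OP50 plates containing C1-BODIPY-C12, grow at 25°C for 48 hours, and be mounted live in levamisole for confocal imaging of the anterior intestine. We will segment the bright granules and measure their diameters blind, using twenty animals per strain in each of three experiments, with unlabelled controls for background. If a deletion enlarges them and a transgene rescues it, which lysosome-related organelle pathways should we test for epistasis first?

Before choosing pathways, we need to know what a larger bright sphere would mean. C1-BODIPY-C12 is a fatty acid analogue that enters lipid droplets as well as gut granules, and daf-2 animals store abundant fat. A deletion that enlarged droplets could give us exactly the hoped-for result, including rescue. Unlabelled controls establish background in separate animals, but cannot tell us which compartment a labelled object belongs to.

The growth conditions add a serious risk. At 25°C, daf-2(e1370) L1s should almost all become dauers, so at 48 hours we would probably be imaging arrested, nonfeeding larvae with remodelled, fat-rich intestines. If a deletion altered dauer entry, we would be comparing different developmental states, and the transgene would reverse that difference too. Blinding and replication would faithfully preserve either mistake.

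Other explanations worry us less. Six outcrosses and rescue deal well with background mutations. Brief levamisole exposure is shared by all strains and is unlikely to create a genotype-specific enlargement. Twenty animals in each of three experiments is reasonable, provided we summarize diameters per animal and do not treat each granule as independent.

We will therefore grow the worms at 15°C to L4, picking by morphology, then shift them to 25°C for a day and image young adults. We will also define gut granules by their blue autofluorescence under 405 nm excitation, confirming in the dye-free controls that this segments cleanly, and measure them in that channel, treating BODIPY-only objects as probable droplets. If the autofluorescent granules enlarge and rescue holds, we start epistasis with the GLO-1 Rab and its exchange factor GLO-3, then AP-3 through apb-3, favouring partial loss of function because nulls may leave too few granules to measure. If only the BODIPY-only objects enlarge, the lead points to lipid storage and those crosses can wait.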